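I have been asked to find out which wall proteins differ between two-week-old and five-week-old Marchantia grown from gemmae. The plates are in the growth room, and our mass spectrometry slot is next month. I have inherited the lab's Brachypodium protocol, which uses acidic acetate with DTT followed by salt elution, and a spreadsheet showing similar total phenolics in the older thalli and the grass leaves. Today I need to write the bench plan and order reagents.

My first order will be TCEP, because it must be in the buffer before I break any tissue. With only DTT, mature thalli can give almost black extracts. Oxidized phenolics can stick to proteins, and I cannot get the color out afterwards by gel filtration.

The spreadsheet does not reassure me. The likely culprits are phenolics held in the walls and plentiful oxidizing enzymes, and a total reveals neither. Acid probably handicaps DTT too. Its thiolate fraction is 1/(1 + 10^(pKa − pH)), roughly 1 in 40,000 for pKa 9.2 at pH 4.6. TCEP keeps working at that pH.

1. I will harvest about 4 g of young or 35–40 g of older tips per preparation, since older tissue yields about a quarter as much protein per gram.
2. I will make 5 mM sodium acetate with 0.4 M sucrose and 1% PVPP. At the last moment I will add 10 mM TCEP, 20 mM DTT and protease inhibitors, then bring the pH back to 4.6.
3. I will blend the washed tips in plenty of buffer for 30 seconds at 4°C and spin at 30,000 g for 15 minutes, repeating in acetate with 0.6 M and then 1 M sucrose.
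4. I will rinse the walls thoroughly with acetate on 25 µm mesh, grind them in liquid nitrogen and freeze-dry them.
5. I will extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate, then pool and desalt. Covalently bound proteins will stay behind.

The dose has not been optimized, and paler extracts do not guarantee more identifications, so I will pilot the five-week plants. I am looking for a light brown extract, crisp and repeatable gel bands, and roughly 30–45% predicted wall proteins among those identified.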